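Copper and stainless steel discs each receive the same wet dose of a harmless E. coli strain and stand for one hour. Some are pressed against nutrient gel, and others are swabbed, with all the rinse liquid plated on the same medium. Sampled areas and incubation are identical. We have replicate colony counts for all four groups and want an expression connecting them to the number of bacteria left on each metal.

The usual approach assigns each method one recovery efficiency, wrongly assuming that handling is equally survivable on both metals.

Instead, write count = N × c × s, for N recoverable cells, collected fraction c and handling survival s. Then G = mean log10(contact count) − mean log10(swab count) cancels N. If collection is similar across metals, G(copper) − G(steel) cancels c, isolating relative survival.

Expect G near zero on steel but often 2–3 on copper, meaning 100–1,000-fold. Copper-injured cells probably recover on gel yet die during swabbing, so measure G for each product.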